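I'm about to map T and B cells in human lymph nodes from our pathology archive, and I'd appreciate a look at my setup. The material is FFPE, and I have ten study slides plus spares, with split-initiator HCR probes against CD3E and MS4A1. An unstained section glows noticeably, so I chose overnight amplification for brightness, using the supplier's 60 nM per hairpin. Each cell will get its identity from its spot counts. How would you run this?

Keep the long incubation, since shortening it costs brightness, but start at 6 nM per hairpin. The supplier's concentration can produce target-independent signal overnight and inflate positive calls.

1. Titrate first, because only one lab's optimization backs this choice. Give adjacent spares 6, 20 or 60 nM, with matching no-probe slides and one hairpin-free slide. Use the lowest dose that preserves detection in follicles and paracortex.
2. For ten slides at 6 nM, take 2 µL from each of the four 3 µM stocks. Heat them individually to 95 °C for 90 seconds, then cool for 30 minutes in darkness while the sections soak in amplification buffer.
3. Pool them in 992 µL of buffer and coverslip 100 µL onto each slide. Incubate for 12 to 16 hours at room temperature, protected from light.
4. Wash with 5× SSC containing 0.1% Tween 20 for 5, 15, 15 and 5 minutes, then counterstain, quench and mount.
5. Drop cells that fluoresce in an empty channel, count spots in enlarged nuclear outlines, and call each marker's upper tail positive. Confirm lymphocyte morphology and that few cells carry both markers.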